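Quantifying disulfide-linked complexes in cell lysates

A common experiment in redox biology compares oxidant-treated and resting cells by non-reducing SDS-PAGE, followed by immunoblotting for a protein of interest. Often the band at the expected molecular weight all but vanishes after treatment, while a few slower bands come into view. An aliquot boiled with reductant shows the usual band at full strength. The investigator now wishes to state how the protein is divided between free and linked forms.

Concluding that nearly all the protein is linked may turn a minor species into the major one. Reversible modifications can hide monomer from an antibody, so most of the protein may still occupy the apparently empty position. Recovery in the reduced aliquot is no test, because reduction both dismantles complexes and restores recognition. Comparing bands within the oxidized lane also omits whatever is hidden. Be especially wary when the upper bands gain much less than the monomer loses.

The remedy is to reduce the protein after it has been sorted by size, on a diagonal gel.

1. Block free thiols before lysis, for example with 100 mM N-ethylmaleimide (NEM) for five minutes.
2. Add ladder to treated and control lysates, and run each slowly in two non-reducing lanes. Blot one of each to obtain L, the fractional loss of monomer signal.
3. Cut out the remaining lanes and incubate them in DTT. Begin with 500 mM at 65 °C for 15 minutes, and titrate until recovery stops improving.
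4. Place each strip across a fresh gel, cover with reducing buffer, run and immunoblot. The ladder traces the diagonal.
5. Measure D, the monomer spot on the diagonal, and C, the sum of spots at the same height released from larger species. Longer exposures help with faint spots, but all values must be unsaturated and on a common scale.

The complexed share is about C/(C + D). Subtracting it from L roughly gives hidden monomer, provided the control was fully detectable monomer.

Verify that reduced totals are unchanged and that a known disulfide dimer, such as peroxiredoxin 1, runs below the diagonal. Compare reduced samples with and without NEM, which can itself impair binding.

Poor gel entry of large complexes makes the result semiquantitative. Masking itself is inferred from qualitative evidence on one protein, and the modification is unknown. Without this measurement, report only a reductant-reversible loss of monomer immunoreactivity and the appearance of larger species.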